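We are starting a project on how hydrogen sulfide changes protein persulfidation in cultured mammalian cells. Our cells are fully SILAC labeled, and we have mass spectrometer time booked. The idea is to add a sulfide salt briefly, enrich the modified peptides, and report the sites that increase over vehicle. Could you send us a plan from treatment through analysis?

Your most important decision is the treatment. A brief pulse of NaSH or Na₂S can increase almost no sites, even when polysulfide or hours of GYY4137 raises most in the same assay. Yet sulfide salts can clearly raise total persulfidation in other cells over 1 to 24 hours. Results vary among labs for untested reasons, so check your own system first.

1. Pilot your sulfide treatment against vehicle using the workflow below. Include 200 μM Na₂S₄ for 30 minutes as a positive control, since polysulfide, unlike sulfide, directly modifies reduced thiols. Prepare fresh stocks, because oxidized ones may behave differently.
2. Quench with trichloroacetic acid and label with iodoacetyl-biotin under denaturing conditions. Mix the SILAC samples, digest, and save some unenriched input.
3. Capture on streptavidin and elute with TCEP, which releases persulfide peptides while ordinary thiol peptides stay bound. Alkylate with iodoacetamide.
4. Divide each treated/vehicle ratio by the median ratio of non-cysteine input peptides. Never center the eluate, which would remove a widespread response.
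5. Discard eluted peptides without cysteine. Check for disulfide-linked false positives by counting bead-retained peptides carrying both alkylation labels, expecting about 1-2%.
6. Compare ratio distributions, since even untreated cells yield many identifications. If sulfide shifts, go ahead. If only polysulfide shifts, sulfide gave no detectable induction. If neither shifts, examine reagents, enrichment, and normalization.
7. If sulfide is flat, measure total persulfidation in identically treated cells and pilot other doses and times. Do this in cells, because purified proteins can mislead. If you simply want susceptible sites, make polysulfide the main treatment.
8. Run four replicates with label swaps, requiring quantification in three. Call increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios. Treat scattered hits as possible noise unless they survive multiple-testing correction.

Detection favors abundant proteins, so a flat result cannot exclude changes at rare sites or other effects of sulfide.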